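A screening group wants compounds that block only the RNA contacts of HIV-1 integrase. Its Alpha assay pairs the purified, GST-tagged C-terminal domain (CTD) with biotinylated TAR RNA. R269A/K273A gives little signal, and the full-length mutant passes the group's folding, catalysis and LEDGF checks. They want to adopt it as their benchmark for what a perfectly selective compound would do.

Start with what produces the signal. Beads emit light when a complex holds them together, so a well reports only on the partners added. Folding, catalysis and LEDGF binding can all survive damage to the RNA-binding surface. Yet the host protein INI1/SMARCB1 needs those same residues. A selective mutant and one that loses both partners therefore give identical results so far, and distinguishing them requires measuring INI1 binding.

Run parallel wells with His-SUMO-INI1(183–304). Use about 100 mM NaCl, since high salt preferentially weakens RNA binding, and choose subsaturating concentrations from wild-type titrations.

In this range, signal is approximately S = B + kC, where B is background, C is the amount of complex and k depends on the assay. Subtracting B and dividing by wild type cancels k:

Retained binding = (mutant − B)/(wild type − B).

Calculate this for each partner, including W235F, which keeps both, and W235E, which loses both. Selectivity requires low RNA binding with INI1 binding near wild type, judged against replicate scatter and W235F. Expect R269A/K273A to impair both similarly, making it a benchmark for disrupting the shared surface.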